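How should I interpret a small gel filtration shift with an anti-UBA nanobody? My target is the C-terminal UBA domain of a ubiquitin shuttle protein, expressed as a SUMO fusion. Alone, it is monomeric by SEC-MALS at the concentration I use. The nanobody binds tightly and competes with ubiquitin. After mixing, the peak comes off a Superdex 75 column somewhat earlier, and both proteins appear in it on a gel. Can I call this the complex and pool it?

Yes, that is the ordinary signature of complex formation, and you can pool it.

The case that needs more care is a target that assembles with itself. Full-length p62, for example, polymerizes through its PB1 domain, and a nanobody at its distant UBA domain can disrupt those oligomers. The lost assembly then outweighs the added nanobody, and the complex elutes later. There you would want an assembly-defective mutant as a marker.

Your light scattering shows that the target starts as a monomer under your conditions, so there are no oligomers for the nanobody to break apart. Binding adds roughly 13 kDa, and earlier elution with both proteins in the peak is just what you should expect.

Compare the trace with each component run alone, as usual. For the preparative run, use a slight excess of nanobody, then pool the central fractions containing both bands and leave out the tail that overlaps free nanobody. If you need the stoichiometry, put the pooled complex through SEC-MALS too.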